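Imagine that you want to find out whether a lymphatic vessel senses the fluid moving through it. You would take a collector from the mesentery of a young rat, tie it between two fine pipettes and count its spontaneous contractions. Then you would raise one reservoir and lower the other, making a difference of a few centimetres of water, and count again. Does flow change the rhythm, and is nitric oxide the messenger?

Your most important choice comes when you cut the vessel. Leave three or four valves in it and, with tips near 100 µm and gradients up to 4 cmH₂O, you will rarely see any slowing. We think the longer vessel probably resists flow too much to develop adequate shear. Leave two valves, and most vessels slow down. That comparison is not like for like, so animals or preparation may account for some of the gap.

So take a two-valve piece, add no supplements, and record at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece. Let it recover, bathe it in 100 µM L-NAME for 20–30 minutes, and go again. The slowing disappears, which is your evidence for nitric oxide.

You can also get most long pieces to respond with 1 mM luminal L-arginine. But arginine competes with L-NAME, so slowing often survives the blocker and tells you little about mechanism. Save that for experiments that need the length, and answer today's question with one short vessel, tested before and after blockade.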